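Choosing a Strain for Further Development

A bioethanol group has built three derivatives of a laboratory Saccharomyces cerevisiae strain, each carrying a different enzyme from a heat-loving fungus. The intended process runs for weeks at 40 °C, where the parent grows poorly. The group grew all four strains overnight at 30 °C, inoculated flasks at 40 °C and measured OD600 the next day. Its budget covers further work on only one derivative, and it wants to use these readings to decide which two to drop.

These readings cannot safely eliminate a candidate, because a real benefit can be undetectable for the first day or two in the heat. Base the choice on densities measured after repeated transfers at 40 °C, once growth has stabilised.

A plausible but untested explanation is that all the strains initially rely on enzymes and lipids made at 30 °C. About 1/2^n of that material remains per cell after n doublings. Ignoring the first few hours removes little of it, and a saturated flask hardly divides, so the cells need fresh medium.

Preculture five colonies of each strain, including the parent, in YPD at 30 °C, and keep them as separate lineages. Inoculate each into 20 mL of YPD at OD600 0.1 and shake at 200 rpm, holding 40 °C within 0.5 °C. Resist making the test hotter, since several enzymes may then fail together and erase a useful benefit.

Every 24 hours, record OD600 and restart at 0.1. The transfer volume is 0.1 × final volume / measured OD600, so a culture at 2.5 would supply 0.8 mL to 19.2 mL of medium. Plan seven passages, and retain every candidate even if the first two show nothing. Plot all passages and extend the series if densities are still drifting. Evidence on the length of the delay is thin, so judge stability from your own trends rather than from p values.

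Successive passages are not independent. Average each lineage over a stable window specified beforehand, such as the last three passages, and compare each derivative with the parent by a two-sided Welch's t-test, allowing for the three comparisons.

Advance the derivative with the largest lead that persists across passages and lineages. A sudden jump in one lineage suggests a mutation and calls for a repeat with independent transformants. A parallel 30 °C series shows whether the gain is specific to heat. If process design needs a growth rate, record a late-passage curve, because daily density combines lag, rate and yield.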